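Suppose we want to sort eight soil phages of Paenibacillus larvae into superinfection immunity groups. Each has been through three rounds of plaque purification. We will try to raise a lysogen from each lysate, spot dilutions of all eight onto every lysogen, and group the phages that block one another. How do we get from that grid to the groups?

Each lysate appears twice in this grid, as a source of lysogens and as a challenger, so one mixed tube could distort both a row and a column.

Immunity is a relation between one prophage and one incoming phage. A spot, however, clears if anything in the drop grows. If a lysate holds A and B, a lysogen immune only to A can still be lysed by B. The grid therefore describes individual phages only when each lysate holds just one.

Three purification rounds cannot establish that. Two unrelated soil myoviruses have turned up together after such treatment, in a stock grown on a field isolate identified as P. larvae.

Unrelated genomes do assemble separately when each exceeds 100-fold coverage. So sequence each assayed lysate, assemble all reads de novo, and inspect every well-covered contig and the reads over doubtful regions. One phage genome without mixed bases lets you treat the lysate as one phage. Otherwise, try separating its members, verify the new stocks and repeat their rows and columns.

Assign immunity groups only to lysates that pass, and list the rest as mixtures.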